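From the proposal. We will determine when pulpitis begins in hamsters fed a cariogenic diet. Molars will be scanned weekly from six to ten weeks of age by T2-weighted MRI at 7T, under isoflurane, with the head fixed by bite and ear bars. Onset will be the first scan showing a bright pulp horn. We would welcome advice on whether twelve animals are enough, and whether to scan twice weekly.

Review. Motion is the usual objection to imaging such small teeth, but anesthesia and rigid head fixation should deal with it.

Both of your questions depend on whether the event being timed is absent to begin with. If healthy subjects already meet an endpoint, its apparent onset is simply the first occasion on which anyone looks. More subjects and more visits only lend precision to that mistake.

Your endpoint may be of this kind. Sound molars in young rats have bright horns on nearly every scan, without inflammatory cells. Cusp wear is a possible cause, though unproven. I can only suspect the same of hamsters, but if it holds, you will date pulpitis to week six in almost every animal, whatever its diet.

In rats, a horn under moderate caries looks much like a sound one, so its brightness cannot mark early pulpitis. Progression shows as brightness extending through the coronal pulp with no detectable gain in peak signal, and the most severe inflammation as a dark zone at an exposure. Before fixing numbers, scan sound hamsters across your age range, along with a few carious ones staged by micro-CT. Check that a rule based on spread leaves a separate set of sound teeth negative and agrees with histology, and size the study on that endpoint. If you need the earliest inflammation, budget for a histology group at each age.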